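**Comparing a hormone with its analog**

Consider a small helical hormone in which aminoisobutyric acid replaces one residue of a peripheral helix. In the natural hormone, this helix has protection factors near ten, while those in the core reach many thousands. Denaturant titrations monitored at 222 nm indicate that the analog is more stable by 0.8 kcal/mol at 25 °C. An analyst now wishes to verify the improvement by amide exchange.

The position of a modification determines what a titration can predict. Ellipticity sums all helices, whereas the slowest amides report on whichever structure opens last. Strengthening a poorly protected helix can therefore inflate a two-state estimate of the global gain, even when the fit looks excellent. Here the nominal fourfold slowing, exp(ΔΔG/RT), is probably a maximum, and the core may hardly respond.

Run both hormones on one timetable, matching the titration conditions and checking for self-association. Place most spectra between one quarter and three times the natural hormone's core half-life, with a few later. Seek about 5% precision in the rates. Take rapid early spectra as well, since larger changes are likeliest among the fast amides near the substitution.

For each site, the protection factor PF is the intrinsic rate divided by the observed rate. Under EX2 conditions, meaning that openings usually reclose before exchanging, ΔΔG = RT ln(PF_analog/PF_natural). Only the best-protected core sites estimate global stability.

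Such discrepancies are not documented widely enough to support a correction factor. Sharper local resonances and slower proteolysis help confirm a segmental effect.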